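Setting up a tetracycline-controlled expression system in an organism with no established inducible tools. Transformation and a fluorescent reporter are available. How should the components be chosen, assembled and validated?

I'd start with Tet-On, using a modern reverse transactivator such as rtTA3. Tet-Off suits genes that should normally be on, while plain TetR repressing a native promoter containing operators is the usual choice in bacteria, and a good fallback if activation fails. First, find the highest doxycycline dose that leaves growth unaffected.

Codon-optimise the activator, add a nuclear localisation signal and an epitope tag, and express it from a moderate native promoter. VP16 is a reasonable first activation domain, but test one from a host transcription factor alongside it. Put seven tetO repeats upstream of two or three candidate native core promoters driving your reporter, since minimal CMV may not work. Use native terminators, keep the cassettes apart to limit leak, and integrate as a single copy at one site if possible.

Compare untransformed cells, reporter alone, the activator without its activation domain, and the complete system, each with and without doxycycline. Credit a domain only with the signal above that domainless control, matched for locus and protein level, since TetR itself can drive some drug-responsive expression, though this may be negligible in your host. Screen about ten lines, then titrate from 1 ng/ml to 10 µg/ml, within the tolerated range, and measure induction and washout over time. Aim for at least tenfold induction with little background and enough expression for your gene, stable over several passages.

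For leak, weaken the core promoter or lower the copy number. For no signal, check activator expression, then try Tet-Off without drug, which takes uptake out of the question. Protect doxycycline from light and replenish it every two days.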